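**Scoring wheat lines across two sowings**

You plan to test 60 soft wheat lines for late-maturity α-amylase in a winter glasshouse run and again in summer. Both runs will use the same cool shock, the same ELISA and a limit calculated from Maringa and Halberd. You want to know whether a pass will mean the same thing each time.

**What can go wrong:** The summer run can read higher, rank lines differently and make Maringa and Halberd positive, loosening the limit. This occurs in glasshouse screening at one site, but not all labs find the same.

**How to detect it:** For each sowing, raise about four pots each of Maringa, Halberd, Hartog, Janz and a susceptible semi-dwarf. Divide their tillers equally between shock and no shock. A clear increase in the tall standards identifies the fault, though not its mechanism.

**What to exclude first:** High readings in unshocked standards require a search for sprouting, other stress or assay background. Low readings in both the shocked standards and the shocked susceptible line require a new run.

**What to do:** Leave the limit alone when the standards are low and the susceptible line is high. When the standards increase, drop them and try shocked Hartog and Janz, which experience suggests will hold steady. Accept that limit only if they do and the susceptible line responds strongly. Give tall rejects an unshocked retest before removing them.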